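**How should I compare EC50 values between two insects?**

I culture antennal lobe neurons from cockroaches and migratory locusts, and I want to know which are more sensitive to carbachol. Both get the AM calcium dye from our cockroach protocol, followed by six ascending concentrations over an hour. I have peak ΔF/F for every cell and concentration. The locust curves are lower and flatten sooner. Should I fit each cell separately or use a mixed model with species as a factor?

**Best answer:** Repeat a pilot with Cal-520 AM, and validate it with an ionophore in both species before fitting anything. Cultured locust neurons quickly compartmentalize and expel several common AM dyes. Your highest concentrations came last, when the least dye may have remained, so the early plateau could give a falsely low EC50. Neither drift correction nor a mixed model restores that signal.

Load the locust cells with 8 µM Cal-520 AM for 90 minutes at 30 °C in L15 with 10 mM HEPES, pH 7.3. Run your current dye alongside it, since the evidence against other indicators is only qualitative. Give 5 µM calcimycin early in some dishes and after an hour in others. It bypasses receptors, so a weak response implicates the dye. If only the late response is weak, shorten the session or revise the loading.

Then collect new curves, checking that a repeated concentration gives similar amplitudes. Finish each recording with calcimycin, and fit 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F) against concentration.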